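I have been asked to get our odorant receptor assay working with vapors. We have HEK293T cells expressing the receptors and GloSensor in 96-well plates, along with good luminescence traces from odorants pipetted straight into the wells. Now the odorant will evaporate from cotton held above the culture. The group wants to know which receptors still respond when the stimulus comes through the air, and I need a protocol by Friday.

The usual move is to draw off most of the medium so that odorant arrives sooner and is diluted less, but that assumes the cells and reporter work just as well afterward. Going from 50 to 20 µL could cost me about two thirds of the peak. Drying, osmotic stress and loss of reporter substrate are all possible reasons, and their contributions are unknown.

So I will keep 50 µL in every well. I will load for two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent, seat a 7 mm cotton ball above the liquid, and equilibrate in the reader for 20 minutes. Then I will put 150 µL of 100 µM aqueous odorant on the cotton and read every five seconds for an hour. Control wells get forskolin on the cotton. It cannot evaporate, so a response there would suggest dripping.

The evidence for 50 µL is narrow, and more might be better. I can check in 10 µL steps, comparing peaks after subtracting unstimulated wells of equal volume, across at least three independent experiments.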